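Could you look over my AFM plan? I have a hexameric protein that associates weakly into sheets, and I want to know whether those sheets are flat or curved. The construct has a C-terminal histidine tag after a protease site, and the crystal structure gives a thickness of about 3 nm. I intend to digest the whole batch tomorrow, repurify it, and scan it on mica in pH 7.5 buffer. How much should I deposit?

Deposit about 50–100 ng, but cancel the digest. Mica is negatively charged, and your cleaved protein may not bind at all. You could probably recover binding with magnesium and a heavier load, but the resulting sheets may lie flat whatever their preferred shape. A positively charged tag on its linker is thought to hold them just clear of the surface, where they can bend.

Change your buffer to pH 6.5, without divalent cations, because histidines carry little charge at 7.5. Rescan for up to an hour, aiming for islands separated by bare mica. If the surface stays empty, try pH 6.0 or slightly more protein before you consider magnesium. Do not fix the sample or average successive scans.

A layer standing roughly a nanometer above your 3 nm thickness is consistent with tethering. Draw profiles across single islands and calculate slope as arctan(rim rise / horizontal distance).

Support for this approach comes from one protein family, so check any curvature with a second linker if you can. Even then, you will not have established the shape in cells.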